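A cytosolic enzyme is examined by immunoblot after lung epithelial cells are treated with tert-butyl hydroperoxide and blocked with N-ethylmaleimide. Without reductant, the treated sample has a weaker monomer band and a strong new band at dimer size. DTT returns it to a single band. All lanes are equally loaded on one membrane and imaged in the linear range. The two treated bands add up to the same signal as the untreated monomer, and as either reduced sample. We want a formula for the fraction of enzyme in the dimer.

An immunoblot band's intensity is the amount of protein present multiplied by the efficiency with which that form is detected. Intensities can stand for amounts only when those efficiencies agree.

Let T be the total amount of enzyme subunits, f the fraction in dimers, and k the signal per fully reduced subunit. The reduced lane gives R = kT. Let a and b be the detection efficiencies of non-reduced monomer and dimer, relative to reduced protein. The treated bands are then

M = a(1 − f)R and U = bfR.

The fractional monomer loss is L = 1 − M/R = 1 − a(1 − f), which equals f when a = 1.

Trouble arises when oxidation hides monomer from the antibody, making a small. The band can then vanish even though most protein remains at monomer size, and reducing the lysate restores it regardless of f. The warning is that U gains much less than M loses. One would then need a diagonal gel, separating first and reducing afterwards, to detect both pools in the same form.

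Here, however, M + U = R, so

a(1 − f) + bf = 1.

If neither form is detected better than reduced protein, this requires a = b = 1. Hidden monomer could fit only if an unusually bright dimer happened to cancel the deficit exactly, and nothing suggests that. The lost signal is accounted for, and ordinary densitometry applies:

f = U/(M + U).

To use it, box the monomer and dimer in the treated non-reducing lane, subtract local background from each, and divide the dimer signal by their sum. No factor of two is needed, because f counts subunits. Apply the same boxes to the untreated lane for a baseline. Repeat for each independent lysate, confirming that its total still matches the reduced lane, and report the mean and spread as a semiquantitative estimate.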